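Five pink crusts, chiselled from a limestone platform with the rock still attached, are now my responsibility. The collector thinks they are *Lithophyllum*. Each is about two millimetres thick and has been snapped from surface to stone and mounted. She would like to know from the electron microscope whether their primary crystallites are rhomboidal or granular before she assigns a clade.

The attached rock is useful, because the cells sitting on it are the hypothallus, and that is where I should see regular plates. Going straight to the broad perithallus could give me a false granular call, and the epithallus is usually little better.

So I will follow the contact with the stone. If it is crushed, I will substitute prostrate cells covering an old conceptacle roof. Between adjoining filaments, I want face-on views of the outermost wall, ignoring the radial rods and grainy lumen lining. Thin, packed rhomboids of roughly 0.3–0.4 µm in several cells will settle the score. I will log the tissue and compare only like with like. Failing any hypothallus, I can try epithallial and meristem side walls, but irregular grains there leave the shape undetermined.

If rhomboids accompany radial secondary rods, I can tell her that this supports Lithophylloideae without proving it. This approach has only slight, qualitative backing and works unevenly across labs, so I will borrow a DNA-identified crust and compare its tissues myself.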